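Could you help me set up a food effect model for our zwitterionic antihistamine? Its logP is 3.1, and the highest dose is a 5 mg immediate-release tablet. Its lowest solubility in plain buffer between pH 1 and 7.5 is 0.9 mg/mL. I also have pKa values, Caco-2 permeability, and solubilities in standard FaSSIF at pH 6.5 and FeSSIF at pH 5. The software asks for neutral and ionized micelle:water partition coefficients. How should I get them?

Most people would fit the coefficients straight to the FaSSIF and FeSSIF values, and that is the right choice here.

It can go wrong for a very lipophilic zwitterion whose fasted absorption is limited by solubility. Standard media lack fatty acids, and oleic acid can cut such a drug's fasted solubility by about half, so the model may absorb too much while fasting and understate the food effect. That warning rests on one compound, and is checked by fitting media with and without oleic acid and cholesterol separately.

Your 5 mg dose in 250 mL, however, gives 0.02 mg/mL, which is 45 times below your lowest buffer solubility. The tablet needs no micelles to dissolve, so proceed with what you have.

1. Confirm that the measurements reached equilibrium with excess solid present, and note each final pH.

2. Use the buffer data and pKa values to calculate the neutral and ionized aqueous solubilities, S0 and Si, at those pH values.

3. Fit the neutral and ionized coefficients, Kn and Ki, using S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). S is measured solubility, W is 55.6 M, and the bile salt concentration B is 0.003 M for FaSSIF and 0.015 M for FeSSIF.

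4. Compare calculated and measured solubilities. If micelles add little, the coefficients will be loosely determined, so note their plausible range.

5. Enter them with your permeability and simulate both prandial states. Repeat at the ends of that range to see whether exposure moves.

6. Compare the predictions with clinical profiles when you have them. A meal may still delay the peak by slowing gastric emptying, so use the appropriate fed physiology.

There is no need to prepare additional media for this tablet.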